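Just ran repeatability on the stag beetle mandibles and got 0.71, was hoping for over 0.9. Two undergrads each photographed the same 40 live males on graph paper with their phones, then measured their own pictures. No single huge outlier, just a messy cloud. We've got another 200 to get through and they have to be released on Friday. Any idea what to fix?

My best bet is the photography. The mandibles sit above the graph paper, so they are magnified by an amount that changes with phone distance. A mandible 1 cm above the paper reads about 11% too long from 10 cm away, but only 3% from 30 cm. Phone tilt, raised heads and inconsistent landmarks add more scatter.

To check today, have both students measure the same 15 photos blind. If they agree, the pictures are the problem. If they don't, fix the landmarks and scale setting too.

I would make these changes either way:

- Fix one phone on a stand, pointing straight down from about 30 cm, with the same lens and zoom throughout and bright, diffuse light.
- Raise a ruler to mandible height, and keep both near the centre of the frame.
- Steady each beetle gently with foam so that its head is level, and include its ID in the shot. Check from the side, since a tilted mandible can look fine from above yet read short, a bias that averaging won't remove.
- Measure a straight line from a defined point at the base to the tip, always on the same side, so that gape doesn't matter. Give both students an annotated example.

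Try this on 15 males spanning the size range, with each student positioning and photographing them independently. Look at the differences in millimetres as well as the repeatability, since similarly sized males can give a low value despite decent measurements. If you are still below 0.9, try digital calipers on the same animals and use whichever method agrees better.

Before Friday, put the effort into photographs, because the measuring can wait. Take two or three per beetle, repositioning between shots, and redo the original 40 if you still have them. At three minutes each, all 240 will take about 12 hours. Even at 0.71, averaging three independent photos would give about 0.88. Check focus and IDs, and back everything up before release.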